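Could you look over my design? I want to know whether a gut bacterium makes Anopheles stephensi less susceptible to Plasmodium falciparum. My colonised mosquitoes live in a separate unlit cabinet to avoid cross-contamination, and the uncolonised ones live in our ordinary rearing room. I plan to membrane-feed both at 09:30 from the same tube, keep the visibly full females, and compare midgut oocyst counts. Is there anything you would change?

Yes, I would match the lighting first. In Anopheles coluzzii, darkness around an afternoon meal increases oocyst prevalence and intensity without a detectable change in meal size. A shared feeding time and full abdomens are therefore no guarantee. If your species responds similarly, the cabinet could hide real protection by the bacterium.

Rear both groups on the same 12:12 cycle. On feeding day, give all cups three hours of darkness, cover them with foil for the meal, and box them for about 18 hours before resuming that cycle. Use identical, separate enclosures, place both groups in each location, and verify temperature and humidity inside.

Other species, morning feeds and days of darkness are untested, so treat that direction as an expectation to check. Split uncolonised females between dark and lit cups in one incubator over several feeds, and compare meal sizes in a subsample.

Analyse prevalence as binomial and counts as negative binomial, with colonisation and lighting fixed and feed and cup random. Calculate protection as 100 × (1 − colonised/control), using groups that shared their lighting.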